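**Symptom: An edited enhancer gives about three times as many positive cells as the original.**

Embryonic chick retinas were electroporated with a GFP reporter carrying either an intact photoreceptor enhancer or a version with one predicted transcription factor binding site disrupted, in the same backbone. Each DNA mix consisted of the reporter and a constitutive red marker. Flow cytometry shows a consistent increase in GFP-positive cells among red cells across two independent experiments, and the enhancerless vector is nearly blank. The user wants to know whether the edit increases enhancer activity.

**Diagnosis:** The direct comparison is appropriate, and the increase can be read as an effect of the edit.

A rise of this size needs more scrutiny when one group receives a dominant-negative repressor fusion and the other receives the repressor domain alone. The fusion can elevate even unrelated enhancers a few fold without visibly affecting an enhancerless vector. In that design, a candidate must outperform an enhancer from an unrelated cell type tested under both effectors.

Here, the mixes contain only a reporter and a marker. No fusion is present to cause a general rise, and the groups differ only in the enhancer sequence, so that extra reference is unnecessary.

**Action:** Apply the same gates to all samples. Within each experiment, divide the mean percentage of red cells expressing the edited reporter by the mean for the intact reporter. Test the difference across biological replicates, and give the fold change with its confidence interval and the raw percentages. If the interval lies above 1 in both experiments, report that the edit increases activity in this assay. Identifying the protein that binds the site is a separate question.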